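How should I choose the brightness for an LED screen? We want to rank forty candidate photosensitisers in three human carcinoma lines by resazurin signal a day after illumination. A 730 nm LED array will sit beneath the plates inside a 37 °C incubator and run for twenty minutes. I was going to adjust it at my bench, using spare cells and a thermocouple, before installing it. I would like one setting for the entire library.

Install the array first, and choose the brightness with compound-free cells inside the incubator.

The reason comes from 808 nm lasers. For certain mouse melanoma and glioma cultures, light that leaves viability intact at room temperature is damaging at 37 °C with no absorber added. A thermocouple on the bench shows only about two degrees of warming, so it offers false comfort. That may or may not extend to carcinoma cells under LEDs, but if it does, light injury would inflate your compounds' apparent activity and could make inactive ones look like hits.

Here is how to find out while choosing your setting.

1. Arrange the array, spacer and plate exactly as they will be during screening. Use the screening medium, volume, cell density and solvent concentration.
2. Seed all three lines without photosensitiser, and let the plates equilibrate at 37 °C before illumination.
3. Give replicate wells the full twenty minutes at a broad range of intensities. Record irradiance at the plate. Published laser wattages do not translate to your array.
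4. Include wells shielded from the light but otherwise held in the same way. Keep a separate dark plate in the incubator too, since shielding does not block any heat from the array.
5. Read resazurin at 24 hours, subtract blanks, and express each intensity relative to that line's dark controls.
6. Find the lowest intensity at which any line starts to lose viability, and choose a setting below it.

If you already favour a particular bench setting, presume it harmful until a full warm exposure leaves both viability and cell counts equal to the dark controls, and confirm that result. If either drops, run the series, trying roughly a tenth of that setting as its low end.

Screen all forty compounds at the intensity your most sensitive line tolerates in the incubator, with light-only wells on every plate and a dark counterpart for each compound.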